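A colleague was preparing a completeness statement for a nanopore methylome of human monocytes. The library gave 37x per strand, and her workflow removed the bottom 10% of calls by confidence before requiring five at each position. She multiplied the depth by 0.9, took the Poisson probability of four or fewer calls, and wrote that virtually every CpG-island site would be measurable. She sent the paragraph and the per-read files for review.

The arithmetic is fine, but it gives every call the same chance of rejection. In practice, the caller appears to struggle with certain positions read after read. Average depth can barely move while something like 10% of island sites drop out. That figure is provisional and may change with caller version, so her own files should settle it.

She should keep her global threshold and strand convention, then extract total calls N and retained calls V per position. The statement should give the fraction of all island sites with N ≥ 5 and V < 5, alongside the fraction with N < 5. GC-content bins and CpG-rich and CpG-poor promoters need the same breakdown. Putting a higher rejection rate into her formula would still miss the clustering.

She should also warn that the missing positions may be disproportionately unmethylated, which would inflate island averages. Matched bisulfite data would let her check this. Her assumption of random loss is defensible only if rejected counts per site look binomial, given each site's N.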